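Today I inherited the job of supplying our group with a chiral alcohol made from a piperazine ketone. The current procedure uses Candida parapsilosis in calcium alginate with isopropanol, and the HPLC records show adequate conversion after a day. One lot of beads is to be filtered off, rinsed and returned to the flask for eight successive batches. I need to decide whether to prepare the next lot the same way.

I would question calcium if I wanted the most from a slow ketone in one run, because this yeast can convert such substrates further in fresh zinc alginate. But my beads must serve eight batches. Zinc beads lose activity faster with recycling and would probably be nearly spent before I finished, so calcium remains the sensible choice.

I will drip the slurry into chilled 2% w/v calcium chloride, cure for 12 hours and wash three times in 50 mM Tris, pH 7.5. Calcium beads also weaken, so I will check conversion every cycle and allow later batches longer.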